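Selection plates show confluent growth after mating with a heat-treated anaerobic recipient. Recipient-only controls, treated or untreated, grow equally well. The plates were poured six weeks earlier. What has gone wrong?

Your selection has failed, most likely because the antibiotic decayed over those six weeks. The untreated recipient grows too, so neither heat treatment nor mating explains it.

Pour fresh plates from a new antibiotic stock, checking the concentration and adding it once the agar is about 50°C. Streak the recipient on old, fresh and drug-free plates, with a known sensitive strain alongside. If only the fresh selective plates stop the recipient, the old batch was bad. If they stop only the sensitive strain, your recipient is resistant or contaminated, so repurify it, measure its MIC and change marker if necessary. Aminoglycosides, in particular, work poorly against anaerobes.

Replating the lawn on fresh selection may rescue transconjugants, but repeat the mating too, using plates under two weeks old.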